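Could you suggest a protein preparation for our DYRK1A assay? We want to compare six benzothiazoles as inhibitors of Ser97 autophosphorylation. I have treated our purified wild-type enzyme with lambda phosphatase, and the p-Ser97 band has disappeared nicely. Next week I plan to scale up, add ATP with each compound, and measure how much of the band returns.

Expect almost none to return, even with vehicle, because Ser97 is phosphorylated during folding and your enzyme has finished folding. Instead, express DYRK1A Y319E or Y319D in E. coli from a cold-shock vector, using 1 mM IPTG for 24 hours at 6 °C. Purify it cold and skip the phosphatase. Cold holds back Ser97 phosphorylation, while the mutation mimics the activation-loop phosphorylation that seems to precede it. You need both, as cold-expressed wild type gains no signal. Avoid the equivalent Tyr321 mutants, which aggregate. Before testing compounds, confirm that the band rises after two hours with 100 µM ATP at 37 °C.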